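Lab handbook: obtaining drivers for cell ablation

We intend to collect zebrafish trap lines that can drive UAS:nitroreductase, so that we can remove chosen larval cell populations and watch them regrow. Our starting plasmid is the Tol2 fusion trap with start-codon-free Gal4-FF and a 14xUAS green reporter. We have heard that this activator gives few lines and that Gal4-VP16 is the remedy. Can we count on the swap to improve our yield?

Yes. In this vector Gal4-VP16 gives at least three times as many lines, around one for every seven preselected founders. FF's poor showing probably reflects reporter output too low to spot, but the advantage holds without that explanation.

1. Install Gal4-VP16 without a start codon and sequence the junctions, since it must be translated in frame with the trapped protein.
2. Inject one-cell embryos. A workable dose is 25 pg of plasmid plus 25 pg of Tol2 mRNA, which supplies the transposase for integration.
3. Score on day three and raise the brightest 20–30% of survivors, so that tanks go to promising fish.
4. Cross founders to a red UAS reporter. Keep patterns with both colors, because green alone indicates an enhancer acting directly on the vector's reporter and will not drive nitroreductase.
5. Compare untreated carriers with noncarrier siblings in the target tissue. Brilliantly labeled larvae can be free of visible defects, yet subtle toxicity could still confuse a regrowth assay.

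Make the swap before raising any founders.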